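Intact ribosomal RNA can tempt a reader to declare an RNA-cutting Cas13d enzyme free of bystander damage. Yet an enzyme may spare that RNA while disturbing hundreds of genes, possibly because it prefers other substrates.

Weak diffraction from a motor-coated microtubule can similarly suggest that few motors are attached. The signal requires regular positioning, however, so a full coat of wobbling motors looks sparse. Each test detects only activity that takes a particular form.

**Worked case**

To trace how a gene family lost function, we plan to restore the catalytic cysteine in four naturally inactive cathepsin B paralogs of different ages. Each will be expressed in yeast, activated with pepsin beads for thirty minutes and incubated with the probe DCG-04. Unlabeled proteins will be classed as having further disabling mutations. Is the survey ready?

This classification also recognizes just one form of activity, and so risks overlooking atypical positives. Probe binding stands where ribosomal cleavage and regular positioning stood. Changes that merely prevent labeling would be counted as destroying catalysis, exaggerating the family's decay.

Revise the survey, because a restored paralog can be active yet unlabeled, resistant to E-64 and quick to degrade itself. How often is unknown. Find each mutant's activation peak, sampling closely within five minutes, and process its inactive parent identically. Stop with 10 µM pepstatin A, remove the beads and measure Z-Phe-Arg-AMC cleavage immediately. Regardless of labeling or inhibition, count a paralog as revived when it shows reproducible, concentration-dependent cleavage absent from its surviving parent and a pepsin-only mock.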